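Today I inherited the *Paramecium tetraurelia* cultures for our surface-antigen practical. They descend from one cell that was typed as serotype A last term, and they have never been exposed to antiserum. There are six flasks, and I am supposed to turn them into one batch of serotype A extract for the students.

Keeping antiserum away does not guarantee serotype A, because these cells can change antigens without it. *Borrelia hermsii* teaches the same lesson: limited evidence suggests that clones in antibody-deficient mice usually yield mixtures by day 10, while support for harvesting on day 3 comes only from immunocompetent mice. Neither date transfers to ciliates. I will test a sample from each flask with anti-A serum, counting cells that escape immobilization. If flasks are mixed, I will reisolate, type at intervals, and harvest as soon as I have enough cells.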